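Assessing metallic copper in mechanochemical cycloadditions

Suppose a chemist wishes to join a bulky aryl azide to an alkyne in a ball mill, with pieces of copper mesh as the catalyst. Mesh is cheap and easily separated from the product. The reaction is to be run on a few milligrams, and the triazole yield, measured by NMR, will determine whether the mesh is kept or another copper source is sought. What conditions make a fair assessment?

A fair assessment includes 1.0 equivalent of sodium ascorbate and 6–8 hours of milling. Brief treatment with the bare metal can be seriously misleading. A bulky tetraphenylethene azide and propiolamide give roughly a tenth of the theoretical yield after three hours over mesh alone. With ascorbate they give about three times that, and the improved yield more than doubles by eight hours. The additive also etches the mesh. It might do so by drawing Cu(I) out of the surface oxide or by assisting abrasion, though the chemist needs only the yields to choose conditions.

Other reactants, other forms of copper and larger batches will not necessarily behave alike, and so call for a direct comparison. Once the azide is shown to withstand heat and impact and to be free of sodium azide, mill 0.025 mmol portions with and without 5.0 mg of ascorbate. Determine yields against an internal standard at three and eight hours. Adopt each change that brings a clear improvement, and abandon the mesh only when both mixtures remain poor at eight hours.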